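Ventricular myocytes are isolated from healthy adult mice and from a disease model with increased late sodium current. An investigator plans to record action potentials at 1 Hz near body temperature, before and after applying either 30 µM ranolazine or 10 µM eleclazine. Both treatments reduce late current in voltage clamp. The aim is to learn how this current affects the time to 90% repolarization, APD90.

**Question 1. Which way should ranolazine move APD90?**

It should increase it. Predicting a decrease assumes that late sodium current is the only relevant target. IKr, the best-known additional target, contributes very little in mice, but the drug presumably acts on further currents that have yet to be identified. This prediction does not transfer to humans.

**Question 2. Will eleclazine leave the healthy cells unchanged?**

No, their APD90 should fall, possibly by a percentage similar to that in diseased cells. Because eleclazine is more selective, this suggests that even basal late current helps set the duration. Both groups must therefore receive the drug.

**Question 3. How should the investigator reach a conclusion?**

She should divide each cell's change in APD90 by its starting value, multiply by 100, and compare each drug separately with time-matched vehicle. Shortening with eleclazine supports a role for late current, and lengthening with ranolazine does not refute that role. Since the available evidence is narrow, preliminary recordings should confirm both directions and establish their size.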